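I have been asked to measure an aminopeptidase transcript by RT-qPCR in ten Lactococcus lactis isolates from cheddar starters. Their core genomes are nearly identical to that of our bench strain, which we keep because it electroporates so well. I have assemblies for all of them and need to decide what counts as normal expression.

Identical promoters can be methylated differently, because restriction-modification systems often travel on mobile elements. Our strain may accept DNA because it lacks one. That happens in group B Streptococcus, where BM110 lacks SagCOH1II, which blocks transformation and raises nanR transcription in about nine in ten CC17 isolates. Before calling our strain normal, I will compare intact systems across the assemblies and look for their motifs upstream of my gene. If carriage differs, I will measure carriers against noncarriers, since methylation here could raise expression, lower it or do nothing.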